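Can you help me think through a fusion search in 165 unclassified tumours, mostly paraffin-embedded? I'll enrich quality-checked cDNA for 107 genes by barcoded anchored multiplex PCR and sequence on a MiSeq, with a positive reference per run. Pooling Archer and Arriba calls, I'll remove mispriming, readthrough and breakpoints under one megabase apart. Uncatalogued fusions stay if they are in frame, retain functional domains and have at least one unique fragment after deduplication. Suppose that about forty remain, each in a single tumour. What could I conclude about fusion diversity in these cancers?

The threshold of one unique fragment is what decides this. It allows a single chimeric molecule to count as a fusion, and libraries from fragmented, paraffin-derived RNA generate such molecules through template switching and stray ligation. Rare splicing errors add more. Across 165 libraries and millions of reads, forty survivors could easily arise this way, and pooling two callers admits the errors of both.

Your other filters do not remove enough of them. Deduplication collapses copies of a molecule without showing that it was real. Roughly a third of random coding junctions are in frame, and panel primers are placed to capture junctions that retain functional domains. The distance filter does nothing against chimeras between distant genes, while the positive reference tests sensitivity. Each call appearing in just one tumour is exactly what random artefacts would produce, although real rare fusions can do so too. An expressed, clonal fusion in an adequate sample usually gives many independent fragments.

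You could therefore report about forty candidates, but could not conclude that these cancers have a diverse set of new fusions. Many, and possibly most, of the weakly supported calls will be false.

Rank them by support, favouring at least five unique junction-spanning molecules with three or more distinct start sites, intact exon boundaries and agreement between callers. Then test a fresh extraction by junction-specific RT-PCR and Sanger sequencing, or confirm the rearrangement by FISH. Base any claim about diversity on the confirmed set.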